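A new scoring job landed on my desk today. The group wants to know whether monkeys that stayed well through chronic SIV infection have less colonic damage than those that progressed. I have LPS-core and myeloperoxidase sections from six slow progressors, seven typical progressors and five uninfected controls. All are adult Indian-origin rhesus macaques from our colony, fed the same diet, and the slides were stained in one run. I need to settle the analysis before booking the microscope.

Could these groups have different normal levels? That would worry me across species, since healthy African green monkeys can stain like infected rhesus while keeping intact epithelium and clean peripheral nodes. But every animal here is a rhesus, so one uninfected baseline serves them all, and increases in either marker are useful signs of damage. I'll score as usual, calculating 100 × positive area / tissue area and averaging ten fields at 200× per animal. Then I'll compare the three groups directly, with each animal as one observation.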